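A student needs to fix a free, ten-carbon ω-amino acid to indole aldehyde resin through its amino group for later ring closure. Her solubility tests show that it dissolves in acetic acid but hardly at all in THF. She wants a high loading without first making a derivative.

**Which step matters most?**
Dehydrate with abundant 3 Å molecular sieves, 5 g per 150 mg of resin, while shaking with 20 equivalents of amino acid in 3:2 acetic acid/methanol (37 °C, 18 hours).

**Why not use trimethyl orthoformate?**
Although it seems suited to acid, it delivers roughly one third of the loading. Evidence is sparse, so she can verify this with parallel portions.

**How is the attachment made permanent?**
She decants the suspension from the sieves, then reduces with NaBH3CN (30 equivalents, room temperature, 18 hours). Hydrogen and possible HCN require venting in a hood, and the liquids go into cyanide waste.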